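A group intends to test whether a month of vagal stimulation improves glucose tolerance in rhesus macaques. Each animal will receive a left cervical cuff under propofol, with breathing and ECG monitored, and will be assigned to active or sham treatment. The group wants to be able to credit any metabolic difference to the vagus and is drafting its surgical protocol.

Why is cuffing the visible nerve insufficient?

The sympathetic trunk usually lies against the left vagus in this species, and in a minority of animals they merge. A cuff around both can stimulate both, so a glucose change could not safely be credited to the vagus.

What should the surgeon do first?

The surgeon should free about 3 cm of vagus and follow the trunk all the way, suspecting merging where it is lost. The trunk is then separated and kept outside every coil. The shared sheath is opened, delicately, only for merged nerves, because fiber bundles can be injured.

How should the test before closure be read?

Under propofol, 30-second biphasic trains at 30 Hz and 100 µs per phase should slow spontaneous breathing from about 1 mA, with little cardiac change. This shows engagement, while exclusion of the trunk rests on the dissection. Capture appears able to raise heart rate, although support for this is thin. Any rise calls for inspecting the cuff, reseating it and repeating the test before the animal enters either group.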